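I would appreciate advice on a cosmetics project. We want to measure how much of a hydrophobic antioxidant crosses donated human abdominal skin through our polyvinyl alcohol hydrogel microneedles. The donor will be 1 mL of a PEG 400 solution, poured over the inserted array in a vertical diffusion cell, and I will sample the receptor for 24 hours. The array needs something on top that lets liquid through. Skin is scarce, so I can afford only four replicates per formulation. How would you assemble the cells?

Most people would first try a small mesh weight, since a solid one shuts the liquid out. However, hydrogel arrays under a light, loose weight and PEG 400 can finish the run unswollen and out of the skin. Those cells deliver almost nothing, while others in the same run deliver well. I can't say how prone your polymer and human skin will be to this, but with four replicates even one such cell would distort your answer. Spend some skin on a pilot.

1. Prepare several cells for the mesh weight and several for a clamped grid. Use the same insertion force and time for all of them.
2. In the grid cells, put a 0.5 mm steel spacer ring around the inserted array, which gives it room to swell.
3. Cover the array with a rigid, open steel grid. I would begin with a diameter of 28 mm, a thickness of 0.5 mm and about 60 mm² of round holes, and adjust these if your cells or arrays require it.
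4. Clamp the grid between the donor chamber and the skin. Then add the 1 mL of solution to every cell.
5. Open the cells carefully at 24 hours and note whether each array's needles are embedded. Do not settle for marks on the skin, which a displaced array also leaves. If you later use a water-based donor, do not rely on swelling either, because the water alone will produce it.

The grid is one practical way to keep most arrays seated, and others may do as well. An adhesive foam border also avoids the empty cells, although it covers part of the backing.

Carry the inspection into every main run, and never count a loose array's zero against the antioxidant. Use the mesh weight if it keeps all the pilot arrays embedded. If it loses any and the grid holds better, commit your remaining skin to the grid.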